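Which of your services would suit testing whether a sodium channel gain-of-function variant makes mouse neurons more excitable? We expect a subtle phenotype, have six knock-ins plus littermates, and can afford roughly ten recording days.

Whole-cell current clamp in acute slices is the service to book. Target the cell type that expresses your channel, at an age when it is well expressed, and record blind to genotype at 32 to 34 °C with a potassium gluconate internal and synaptic blockers.

Run one-second steps in 10 to 20 pA increments through to depolarization block, plus a slow ramp. Choose one primary outcome beforehand, such as area under the firing curve, with rheobase, threshold and upstroke velocity as secondary measures. Gain of function can cause earlier block, so maximum firing alone can mislead. Long steps can also miss sodium channel boosting of synaptic input. If they look normal, omit the blockers in some slices, stimulate afferents to about 50% spiking, and compare spike thresholds between genotypes, treating this as exploratory.

Ten days at one mouse daily gives five per genotype, or six if you double up twice. Aim for six to eight good cells per mouse, interleave genotypes, and include animal as a random effect. This will only reliably detect a fairly large effect, so settle the protocol on spare wild types first.

If the variant is known to increase persistent current, reserve some slices for slow voltage ramps with a cesium internal and TTX subtraction, since that difference may be clearer than the firing change. Multielectrode arrays are better for a follow-up on network bursting, and a cell line is better for detailed gating if the slices prove inconclusive.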